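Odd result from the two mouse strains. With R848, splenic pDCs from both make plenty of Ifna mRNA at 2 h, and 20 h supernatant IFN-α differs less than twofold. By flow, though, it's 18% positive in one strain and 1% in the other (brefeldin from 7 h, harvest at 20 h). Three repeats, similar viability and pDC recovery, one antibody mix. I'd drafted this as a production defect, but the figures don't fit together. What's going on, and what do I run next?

Your brefeldin probably goes in too late. R848 triggers an early IFN-α burst, so one strain may have finished secreting by 7 h while the other continues. Staining misses anything secreted before the block, so a brief response can look absent. The supernatant captures both, and I'd drop the production defect claim for now.

1. Repeat with brefeldin from about 2 h and harvest at 5 to 6 h, with your current schedule alongside on the same cells. Similar early staining would point to a difference in duration.
2. In wells without brefeldin, collect and replace the medium at 2, 4, 7 and 20 h to see when each strain secretes. Choose one block time that catches the briefer response, and report size and duration separately.
3. If the flow gap persists despite similar early secretion, try another antibody clone, since yours may miss that strain's IFN-α subtypes or variants. For mixed cultures, also test sorted pDCs to confirm the source.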